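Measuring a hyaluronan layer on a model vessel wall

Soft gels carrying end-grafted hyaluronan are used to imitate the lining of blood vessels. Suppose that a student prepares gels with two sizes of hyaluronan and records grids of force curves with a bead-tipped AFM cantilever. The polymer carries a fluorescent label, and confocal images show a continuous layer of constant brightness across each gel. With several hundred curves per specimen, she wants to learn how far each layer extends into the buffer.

Fit the brush model to all sound curves and average the lengths logarithmically for each gel. An extra classification step is needed when a surface mixes coated and uncoated sites, as dissected endothelium does. There, uncoated cells yield spurious short brushes, so a pooled length confuses missing coat with thin coat. In this example, the confocal images establish that the polymer covers the whole surface. Every curve therefore samples a real layer, and forcing two clusters would merely divide one population. Compare the two polymer sizes using the per-gel averages.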